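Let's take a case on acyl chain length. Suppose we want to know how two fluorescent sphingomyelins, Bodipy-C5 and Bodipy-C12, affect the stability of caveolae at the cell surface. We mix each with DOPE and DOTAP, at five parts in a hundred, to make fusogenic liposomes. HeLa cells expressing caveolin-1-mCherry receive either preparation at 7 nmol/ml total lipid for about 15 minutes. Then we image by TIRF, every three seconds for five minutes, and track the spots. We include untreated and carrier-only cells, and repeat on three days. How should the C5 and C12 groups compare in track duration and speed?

Stable, surface-attached caveolae give long, slow tracks, whereas detaching caveolae give shorter, faster ones. Sphingomyelin associates with cholesterol and supports the ordered membrane of caveolae, so extra sphingomyelin could stabilise them at the surface. The question is how well each analogue reproduces that behaviour. With a C5 linker, the bulky dye sits close to the membrane interface and leaves little chain for packing. The C12 linker provides more hydrophobic contact and should be the better mimic, although neither is equivalent to natural sphingomyelin.

Unequal delivery could produce a similar pattern, since less C5 in the membrane would look like weaker activity. However, both lipids make up only 5% of the same carrier, and fusion transfers the liposome membrane in bulk. Uptake is therefore governed mainly by DOPE and DOTAP. C5 would probably need to be severalfold scarcer to hide an otherwise equal effect, which is unlikely from fusion alone. It does leave membranes more readily, particularly when albumin is present, so serum-free loading and prompt imaging are sensible. Comparing plasma membrane Bodipy intensity would check that loading is similar.

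The carrier could also change caveola dynamics, but it is common to both groups and is measured in the carrier-only cells. A more practical limit is the five-minute movie: tracks that already span it cannot lengthen. This would compress a stabilising effect without reversing it, and the fraction of full-length tracks, together with speed, should still reveal it.

The likeliest result is that C12 cells show longer track durations and lower speeds than C5 cells, with C5 remaining close to the untreated and carrier-only controls. That direction is a mechanistic prediction, and its size needs measuring. With comparable membrane labelling, it would support a chain-length-dependent stabilisation of surface caveolae by these analogues.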